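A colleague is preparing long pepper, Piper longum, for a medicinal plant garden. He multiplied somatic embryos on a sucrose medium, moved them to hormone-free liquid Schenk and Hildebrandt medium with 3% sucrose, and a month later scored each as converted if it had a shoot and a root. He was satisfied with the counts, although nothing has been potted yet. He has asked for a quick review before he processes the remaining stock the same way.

The counts cannot yet justify that, because a threadlike root scores the same as a strong one. In the related black pepper, 3% sucrose converts most embryos but leaves weak taproots, and about half the plantlets fail in soil even after a charcoal passage. Using 3% glucose instead gives thick, branched taproots, and almost all survive direct potting. A sugar that suits multiplication can thus be wrong for conversion.

Long pepper may behave differently. The black pepper evidence is itself limited, and some species prefer sucrose or maltose, so he needs his own comparison.

He should set up at least three flasks with 30 g/L sucrose and three with 30 g/L glucose alone, using counted embryos of matching stage. After about 30 days, with one medium change halfway, he should record conversion, taproot thickness, branching and glassiness. Both groups should then be potted and hardened identically, so that only the sugar differs. For each flask, he should multiply the fraction converted by the fraction surviving, and commit the remaining stock to whichever sugar yields more established plants.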